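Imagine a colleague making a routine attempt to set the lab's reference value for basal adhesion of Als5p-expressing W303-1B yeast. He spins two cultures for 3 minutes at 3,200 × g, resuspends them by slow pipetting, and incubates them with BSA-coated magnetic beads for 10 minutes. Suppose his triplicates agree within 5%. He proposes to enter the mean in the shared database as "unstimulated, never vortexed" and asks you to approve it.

The entry should wait for a repeat, because these cells have been stimulated. That spin and resuspension raises their initial adhesion and aggregation about 1.7-fold with no vortexing at all. Close replicates cannot reveal the shift, since every tube shares it. Anyone using his reference would underestimate the total effect of handling.

The essential correction is to assay directly from buffered cultures. He should grow two fresh ones in selective synthetic medium with the necessary supplements, 2% galactose and 50 mM MOPS (pH 5.5), to an OD of 1.0 or more. From each, he should gently transfer three 1 ml samples and add denatured-BSA beads at one per ten cells.

After 10 minutes at 24°C and 170 rpm, the beads need magnetic collection, one 500 µl TE wash, and 20 minutes of gentle shaking in 300 µl of 1 M NaOH. He should read the OD600 of 200 µl of the bead-free suspension and submit the mean from these uncentrifuged cultures as the reference.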